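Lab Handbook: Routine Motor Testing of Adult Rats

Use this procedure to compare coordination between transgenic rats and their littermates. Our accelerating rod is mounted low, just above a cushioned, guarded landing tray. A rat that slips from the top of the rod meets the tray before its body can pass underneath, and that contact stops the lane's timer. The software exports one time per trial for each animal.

1. Use the exported latency as the outcome. On rigs where animals can hang on and be carried full circle, latency mixes walking with clinging, and first-rotation times and rotation counts are needed to tell them apart. Our tray ends the trial before a rat can pass under the rod, so there is no such phase to score.
2. Weigh and habituate each rat, because body size and unfamiliarity can both affect performance.
3. Ramp from 4 to 40 rpm, stopping at tray contact or 300 seconds. Identical settings keep the times comparable.
4. Give three trials a day with equal rests, to limit fatigue. Mark any that reach the limit, and add a faster ramp if many do, since a ceiling hides differences.
5. Compare latency by genotype and sex, treating trials as repeated measures because runs from one rat are related.
6. Read shorter latencies as difficulty keeping pace, consistent with poorer coordination. Assess learning from the change over trials, since a rat can start badly and still improve normally.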